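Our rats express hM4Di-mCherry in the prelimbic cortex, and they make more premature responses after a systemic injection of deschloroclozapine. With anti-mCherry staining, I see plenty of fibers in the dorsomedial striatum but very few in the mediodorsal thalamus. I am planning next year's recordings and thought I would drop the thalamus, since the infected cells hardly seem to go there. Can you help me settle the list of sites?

Keep the thalamus for now. Your stain locates receptor, and axons carrying too little to detect can still lose output when the drug inhibits their cell bodies. Choose sites from rats expressing unfused mCherry, with comparable vector, injection, expression time and labeled cortical cells. Stain and image matched sections from both groups identically, since the size of any mismatch has to be checked for your construct. List every region the free reporter reaches as potentially affected. Sparse thalamic fusion label alone tells you only that little receptor is detectable there.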